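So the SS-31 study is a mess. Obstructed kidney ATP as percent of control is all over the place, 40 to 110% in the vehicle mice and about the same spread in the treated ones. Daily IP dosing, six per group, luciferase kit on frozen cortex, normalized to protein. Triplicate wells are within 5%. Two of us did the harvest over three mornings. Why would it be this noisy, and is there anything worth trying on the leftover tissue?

My best bet is variable ischemia between stopping the blood supply and freezing. Kidney ATP can halve within about a minute, so small differences in technique could produce that spread. Tight triplicates only clear the plate step.

In order of likelihood, I'd consider:

1. Harvest timing varied. Plot absolute ATP for each kidney by operator, morning and removal order. If your control is the opposite kidney, a delay there inflates the percentage. Next time, have one person freeze-clamp both kidneys within seconds under anesthesia, with circulation intact. Balance groups across days and fix the interval since the last dose.

2. ATP was lost during extraction. Thawing or mild kit buffers can leave ATPases active. Extract two fresh portions of frozen powder from a few high and low samples using the method below. Higher, more consistent values point to extraction.

3. Injury or sampling differed. Thin obstructed cortex is easily contaminated with medulla, and fibrosis lowers ATP per milligram of protein. Compare with pelvic dilation, histology and citrate synthase activity, and sample the same region next time.

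4. The control itself changed, if it's the opposite kidney. Obstruction can impair mitochondria on that side too, and SS-31 reaches both, so 100% may not mean normal. Compare absolute ATP between groups for each side, and include sham-operated mice next time.

The leftovers are worth one attempt. Pulverize under liquid nitrogen, homogenize about 20 mg in ten volumes of ice-cold 0.5 M perchloric acid, spin, neutralize with potassium carbonate and spin again. Dissolve the first pellet in NaOH for protein, and include an ATP spike to check recovery.

Measure ATP, ADP and AMP, ideally by HPLC. Their sum survives brief ischemia better than ATP does, so a steadier total with high AMP in the low samples implicates harvest. Control kidneys with an energy charge well below about 0.7 support that too.

If so, the original ATP values can't be recovered. Use the remaining tissue for fibronectin, KIM-1 and 4-HNE, which tolerate short delays. With six per group and this scatter, the ATP result leaves the effect of SS-31 open.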